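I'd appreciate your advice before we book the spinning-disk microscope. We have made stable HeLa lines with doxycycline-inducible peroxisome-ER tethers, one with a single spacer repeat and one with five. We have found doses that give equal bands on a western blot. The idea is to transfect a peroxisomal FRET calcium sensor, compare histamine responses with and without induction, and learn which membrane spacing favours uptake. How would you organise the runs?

Build the runs around rescue after ACBD5 knockdown. Your uninduced cells retain this native tether, and its contacts can make both constructs look effective when they differ in their ability to replace it. Also, doxycycline only equalises the amount made. Extra repeats may change how much reaches peroxisomes and whether they cluster near the nucleus.

1. **Set up the lines.** Add a non-bridging line, and treat all three with either control or ACBD5 siRNA 72 hours ahead. Transfect the sensor and induce 24 hours ahead, checking that this gives enough tether.
2. **Verify detachment.** Probe for ACBD5, and look for quicker peroxisome movement at 20 frames per second. Use unstimulated cells, as stimulation damps the motion.
3. **Locate the tether.** Quantify, cell by cell, its fraction on peroxisomes and their distance from the nucleus. Select an overlapping window of peroxisomal signal, even if that means unequal western bands.
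4. **Separate the calcium sources.** Release ER stores with 100 µM histamine in calcium-free buffer. Once the signal recovers, restore 1 mM calcium. Expect knockdown to diminish the first response with little effect on the second.
5. **Keep three readings.** Give the resting ratio, the maximum and the increase between them, since tethering can lower the starting point. Repeat using a cytosolic sensor.
6. **Compare rescue directly.** Test the line-by-siRNA interaction, using independently transfected and induced cultures as replicates. Recheck it among cells with similar targeting and organelle position.
7. **Limit the claim.** Conclude that spacing matters only if electron microscopy reveals different gaps, with similar targeting, position, contact extent and cytosolic responses. Otherwise, describe a difference between constructs.

Use your first booking to estimate effect sizes. The evidence is sparse, the matching is an untested safeguard, and no optimal spacing is known. Spacer rigidity and channel exclusion from tight contacts also remain open explanations.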